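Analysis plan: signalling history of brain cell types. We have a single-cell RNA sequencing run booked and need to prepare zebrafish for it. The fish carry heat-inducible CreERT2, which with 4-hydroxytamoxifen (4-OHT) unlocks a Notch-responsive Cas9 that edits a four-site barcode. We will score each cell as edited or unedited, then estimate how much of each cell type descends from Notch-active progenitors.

One heat shock leaves about four-fifths of mappable brain barcodes unedited, so we would undercount Notch-derived cells. Repeated pulsing edits most, with larger deletions that our scoring tolerates.

At 8 hours post-fertilization, embryos will receive 35 minutes at 37°C, then 10 µM 4-OHT overnight at 28.5°C. From 24 hours, barcode carriers will undergo 16 thermocycler cycles (25 minutes at 37°C, 45 at 28.5°C), singly in 100 µl of 10 µM 4-OHT, refreshed after cycle four. After four further hours in dishes of drug at 28.5°C, we will raise Cas9-marker-positive fish for the run.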